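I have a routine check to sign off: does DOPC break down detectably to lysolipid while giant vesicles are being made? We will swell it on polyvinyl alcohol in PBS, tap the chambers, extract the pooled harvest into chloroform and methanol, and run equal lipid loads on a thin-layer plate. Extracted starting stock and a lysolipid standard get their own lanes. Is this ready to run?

An already degraded stock is the obvious worry, but its own lane would expose that. I pause longer over knocking material off a support on which it grows crowded, since neighbours tend to leave together. In saline, DOPC makes tightly packed, attached domes, so these taps will release clusters. Anyone needing isolated vesicles would spread little lipid and pipette it off gently.

For clustering to mislead me, though, the readout would have to depend on which vesicles touch. Mine begins by dissolving every membrane. Clustered and single vesicles give the same molecules in solvent, and loading equal amounts of lipid removes any difference in yield.

The plan can go ahead as written. I'll tap, pool and extract, then compare the lysolipid position in the harvest and stock lanes.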